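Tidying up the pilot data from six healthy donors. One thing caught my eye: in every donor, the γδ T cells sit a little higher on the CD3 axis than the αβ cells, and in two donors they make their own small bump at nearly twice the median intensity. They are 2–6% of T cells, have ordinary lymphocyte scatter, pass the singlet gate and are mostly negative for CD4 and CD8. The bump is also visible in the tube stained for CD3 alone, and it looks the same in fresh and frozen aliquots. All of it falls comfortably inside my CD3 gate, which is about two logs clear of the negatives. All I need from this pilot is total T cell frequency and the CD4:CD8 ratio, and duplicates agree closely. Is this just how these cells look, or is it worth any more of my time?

That's just how they look, and it needs no more of your time. Human γδ T cells commonly stain brighter for CD3 than αβ cells, and a difference approaching twofold is ordinary. Whether they form a separate bump depends on their abundance and subset mix in each donor. Your singlet gate, CD3-only tube and fresh versus frozen comparison already cover the artifacts worth considering.

For your two readouts:

- Keep the bump inside the CD3 gate, since these cells belong in the total T cell frequency.
- Calculate CD4:CD8 from the two single-positive gates. Most γδ cells fall outside both, and the few expressing CD8 will make little difference.

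Use the same gating for all six donors and go ahead with the numbers you have.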